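ORF3 knockout does not guarantee naked hepatitis E virus

In hepatitis E virus neutralization assays, it is unsafe to assume that an ORF3 knockout is naked. The ORF3 protein recruits capsids to the exosomal budding machinery, yet PLC/PRF/5 cells release virus lacking it at near wild-type RNA levels, still quasi-enveloped and shielded from anti-capsid antibodies. Against an untreated stock, a strongly neutralizing serum looks negative.

Strip these stocks as you would wild type. Clarify the supernatant at 3,220 × g for 7 minutes and reserve an untreated aliquot. Add 10% (w/v) aqueous sodium deoxycholate to 1% final and incubate for 2 hours at 37°C. Then ultrafilter through a 50,000 molecular weight cutoff polyethersulfone unit at 3,320 × g for 10 minutes. The concentration, timing and filtration are workable starting conditions. Mix a defined infectious dose of treated virus with fourfold serum dilutions and continue with your usual assay. Set that dose by infectious titer, because the knockout is less infectious per RNA copy than wild type. Treatment takes the assay from no clear neutralization to neutralization at dilutions of roughly a thousandfold or more with strong sera.

The shielding comes from a detergent-sensitive quasi-envelope that hides capsid epitopes. Deoxycholate, a bile salt, dissolves the membrane while leaving capsids infectious. The trans-Golgi network is one possible source of this membrane, but stripping works whatever its origin.

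If your system differs or the assay fails, test known positive and negative sera against equal infectious doses of treated and mock-treated stock, keeping the detergent when only treated virus is neutralized and omitting it when both are neutralized equally. If neither is neutralized, check the serum, dose and stripping, and if negative-serum wells lack foci, check virus recovery and detergent toxicity.

This behavior is established for an ORF3 start-codon mutant of genotype 3c strain 47832c in PLC/PRF/5 supernatant, including persistently infected cultures, with neutralization by wild boar and rabbit sera. The producer line matters. In A549/D3 cells the knockout yields very little extracellular RNA, at densities that do not match enveloped virus. ORF3 loss also largely blocks release from Huh7 and HepG2/C3A cells. Knockouts of other strains can yield much less even in PLC/PRF/5 cells. Regard the envelope status of knockout stocks from lysates or other lines as unknown.

By default, treat ORF3-knockout virus from PLC/PRF/5 supernatant as quasi-enveloped, and strip it with deoxycholate before neutralization.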